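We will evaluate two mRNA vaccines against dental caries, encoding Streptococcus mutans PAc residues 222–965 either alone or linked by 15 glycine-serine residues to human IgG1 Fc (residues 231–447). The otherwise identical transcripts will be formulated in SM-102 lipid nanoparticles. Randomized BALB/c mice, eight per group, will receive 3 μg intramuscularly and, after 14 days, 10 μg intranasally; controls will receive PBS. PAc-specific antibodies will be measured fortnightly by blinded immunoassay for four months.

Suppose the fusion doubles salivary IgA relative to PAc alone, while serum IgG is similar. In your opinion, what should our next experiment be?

I first wonder whether the vaccines deliver comparable antigen doses. PAc alone is 744 residues and the fusion is 976, so equal RNA masses supply roughly 20–25% fewer fusion transcripts. That is small beside a doubling and points the wrong way to explain it. Fc could also alter secretion or persistence, but similar serum IgG, measured at nonsaturating dilutions, gives me little reason to suspect a large dose difference.

Next I ask whether twice the IgA is enough to matter. Saliva is cleared within minutes, whereas plaque accumulates over days and lesions over weeks. Doubling a continuous antibody supply could reduce attachment, but it might add little if both vaccines already saturate PAc or if sucrose-dependent glucan adhesion bypasses it. Binding titres cannot settle that.

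I would therefore accept the improved mucosal response and test protection next. I would give fusion, PAc-only or PBS on the same schedule, then challenge orally with S. mutans about two weeks after boosting, with a cariogenic diet. I would follow salivary IgA, then measure tooth-associated bacteria and molar caries after roughly six to eight weeks, making fusion versus PAc alone the main comparison. If the fusion protects better, an FcRn-binding-deficient version would then help explain why.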